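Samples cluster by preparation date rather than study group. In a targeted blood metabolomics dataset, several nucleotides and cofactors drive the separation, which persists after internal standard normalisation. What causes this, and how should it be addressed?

The likeliest cause is variation in quenching and extraction between days. Nucleotides and cofactors change within minutes in thawed blood, so small differences in timing, temperature or solvent strength matter. Internal standards cannot correct changes before their addition, and unmatched standards track these compounds poorly.

Check the ratios first. Falling ATP with rising ADP and AMP suggests enzyme activity, while falling NADH relative to NAD+ suggests oxidation. If totals are conserved, interconversion is likely. If related compounds all fall together, suspect recovery. Shifts in standards or a repeatedly injected QC extract point instead to calibration or instrument drift.

Reinjecting extracts from several dates in one randomised run is the quickest test. If clustering disappears, it was analytical. If it remains, preparation or extract storage is responsible.

For existing data, tabulate study group against preparation date. If groups are spread across dates, include date as a covariate, and check any correction using independent QCs. If group and date coincide, statistics cannot separate them, and fresh aliquots need extracting.

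When repeating, balance groups across batches and add four volumes of cold 40:40:20 acetonitrile, methanol and water, containing matched labelled standards, directly to frozen blood. Including 0.1 M formic acid improves quenching, but neutralise promptly to protect NADH. Extract pooled QCs with every batch, and exclude analytes whose CV stays above 20 to 30%.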